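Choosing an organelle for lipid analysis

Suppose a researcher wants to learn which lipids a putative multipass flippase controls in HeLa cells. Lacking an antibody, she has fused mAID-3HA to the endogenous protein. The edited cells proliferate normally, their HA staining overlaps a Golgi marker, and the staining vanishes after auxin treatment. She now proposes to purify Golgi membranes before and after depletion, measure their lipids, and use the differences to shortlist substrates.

An image of a tagged protein shows where the fusion accumulates, which may differ from where the native protein works. A degron cassette of roughly 11 kDa can hold most of a multipass protein in early secretory compartments, even at a terminus that accepts small epitopes. A minor, correctly delivered pool may sustain growth, and auxin can destroy misplaced protein too. The researcher could therefore purify the wrong organelle. Further clones or fractionation of that fusion would repeat the error.

The essential step is to choose the organelle using a separate knock-in bearing only an epitope of 1–4 kDa. Use the same parental cells, guide, homology arms, linker and untranslated region. Co-stain with compartment markers throughout the cell cycle, since residence may be brief.

Image untreated degron cells in the same session, including endoplasmic reticulum and Golgi markers. After subtracting background, calculate for each cell:

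Compartment fraction = HA signal inside the marker mask / total HA signal.

Judge differences between lines against the variation among clones, and take long exposures to reveal faint pools. On a shared blot, allow for tag mass and compare the proportions of full-length and shorter forms, since a shift suggests altered processing.

Where the lines conflict, provisionally accept the small tag. Test that assignment with another tag position or mass spectrometry of fractionated untagged cells, particularly if it too indicates Golgi or endoplasmic reticulum.

A misplaced fusion remains useful for depletion if untreated cells behave normally, degradation is efficient and a degron-free copy rescues the defect. Confirm the phenotype by independent knockdown. Failing these tests, move the degron or change systems. The lipid analysis needs untreated degron cells and auxin-treated parental cells, because healthy-looking lines can already have altered lipids.

The evidence for this trafficking problem is narrow. Its frequency in mammalian cells is unknown, and tag size is not the proven cause.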